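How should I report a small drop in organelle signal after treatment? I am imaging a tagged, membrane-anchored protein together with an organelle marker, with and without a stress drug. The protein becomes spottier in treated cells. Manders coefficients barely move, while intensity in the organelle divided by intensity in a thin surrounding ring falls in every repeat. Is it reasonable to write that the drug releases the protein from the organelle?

Not yet, because recruitment can produce exactly those numbers. Vesicles collecting alongside the organelle add little to the overlap but brighten your ring, which drives the ratio down. Repeating the experiment just repeats that bias.

Plot both channels along lines through the organelle and nearby spots, in each condition. Matching peaks would justify your present analysis. Displaced peaks mean you should rescore every group for proximity.

To do so, binarize each channel after median and top-hat filtering. Move a square window over the image and compute min(m/p, p/m) × (m + p)/(2u), where m is organelle area, p is protein area and u is their union. Average the windows that contain both signals, then compare independent repeats. Equal patches lying side by side earn 0.5 despite having no overlap.

Choose the width on separate controls, doubling from 4 pixels up to cell width, and then lock it. The index is only lightly tested, so try other thresholds and see whether real spots lie closer to the organelle than spots shuffled within the same region.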